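Dear Ines,

A hasty observer would say that the human ion channel TRPM2 shuts down permanently after exposure to calcium, since a "calcium-free" wash fails to revive it. But a wash that binds calcium more strongly brings partial recovery. The traces in the ordinary wash probably keep the channel trapped.

Similarly, biochemists may omit an enzyme from a protein-making mixture and find its reaction continuing, because other ingredients carry it as an impurity. They have to assay each ingredient to locate it. In both cases, leaving something off the recipe does not establish its absence, and the baseline already includes its effect.

That brings me to your project.

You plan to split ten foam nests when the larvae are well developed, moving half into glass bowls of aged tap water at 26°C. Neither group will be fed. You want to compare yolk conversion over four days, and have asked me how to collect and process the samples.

Your bowls correspond to the wash, and their microbes and debris to its leftover calcium. Only the larvae in water can reach this supply, so anything they gain from it will exaggerate their efficiency. Unlike the channel, though, they cannot be reset by better washing, because tissue built from food stays built.

In at least one foam-nesting frog, two days in seemingly clean water is enough for full guts and feces, while nest-bound siblings stay packed with yolk. The contribution to growth is unmeasured, so look before you interpret size. Sample every clutch at the split, then both groups at matched ages, beginning on the first day. Examine each belly under the dissecting microscope, opening it if opaque, and score yolk, foreign contents and feces separately. Divide dry tissue gained by dry yolk lost, excluding gut contents from both, and use only samples taken before ingestion starts.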